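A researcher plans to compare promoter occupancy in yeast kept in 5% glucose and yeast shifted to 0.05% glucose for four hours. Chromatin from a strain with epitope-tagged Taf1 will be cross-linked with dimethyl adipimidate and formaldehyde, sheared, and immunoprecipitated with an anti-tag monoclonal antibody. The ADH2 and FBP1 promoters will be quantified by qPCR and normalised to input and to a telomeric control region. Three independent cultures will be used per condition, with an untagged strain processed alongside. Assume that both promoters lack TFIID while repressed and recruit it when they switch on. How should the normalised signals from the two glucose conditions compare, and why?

Chromatin immunoprecipitation enriches DNA that was cross-linked to the tagged protein. Taf1 is a TFIID subunit, so its signal reports TFIID occupancy. Dividing by input corrects for the amount of chromatin, and dividing by the telomeric region corrects for nonspecific recovery.

Could Taf1 be captured too poorly to reveal recruitment? That would require an inaccessible tag or very little cross-linking to the promoter. However, Taf1 lies close to core promoter DNA, and dimethyl adipimidate adds protein-to-protein links that help formaldehyde hold large complexes in place. The tag and antibody are also the same in both conditions, so modest recovery would shrink the enrichment without changing its direction.

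Both ADH2 and FBP1 should therefore give higher normalised signals in 0.05% glucose. In 5% glucose they are repressed and lack TFIID, so they should sit near 1, like the untagged strain. Four hours in low glucose allows Snf1 to activate Adr1 and Cat8, switching the promoters on and bringing in TFIID. The tagged strain's signals should then rise, while the untagged strain stays at background.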